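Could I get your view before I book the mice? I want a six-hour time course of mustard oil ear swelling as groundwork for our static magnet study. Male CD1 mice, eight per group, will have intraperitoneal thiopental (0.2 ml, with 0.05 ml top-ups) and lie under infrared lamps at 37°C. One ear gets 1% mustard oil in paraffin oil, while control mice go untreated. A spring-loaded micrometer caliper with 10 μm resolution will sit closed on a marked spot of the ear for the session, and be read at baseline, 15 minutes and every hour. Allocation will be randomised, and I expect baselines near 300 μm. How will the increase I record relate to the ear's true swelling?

The step I keep coming back to is leaving the caliper closed on the ear. Mustard oil swelling is mostly plasma that has leaked into loose tissue, and that fluid moves when pressed. A spring-loaded gauge squeezes it a little even during a brief reading. Left in place for six hours, it will drive fluid out from under the jaws and oppose further accumulation at exactly the spot you are measuring.

To be harmless, the jaw pressure would need to be small compared with the pressures driving oedema, which are a few kilopascals at most. As a rough illustration, a force of 0.5 N on a 5 mm diameter face gives about 25 kPa, or 190 mmHg, which exceeds a mouse's arterial pressure. Even a tenth of that is comparable to capillary pressure. The clamped patch will therefore probably be poorly perfused as well as compressed, and the jaws may also shield it from the oil. With true swelling likely to be tens of micrometres to perhaps a hundred or so, this could remove much of your signal.

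Untreated controls will not correct for that. Their ears may thin slightly under load, but an oedematous ear has much more fluid to displace, so the error is larger in the treated group. Anaesthesia and warming can also alter ear blood flow, though both groups share those conditions and I would expect them to matter much less.

Your recorded increase will most likely substantially underestimate the true swelling, with a flattened or distorted time course, and could show almost nothing while the surrounding ear visibly thickens. That would also leave little room to detect a magnet effect. Before booking the full groups, switch to applying a low-force gauge briefly at each time point, reading after a fixed second or two and removing it, or use a non-contact optical measurement. A small pilot comparing clamped and intermittently measured ears would show the size of the bias.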